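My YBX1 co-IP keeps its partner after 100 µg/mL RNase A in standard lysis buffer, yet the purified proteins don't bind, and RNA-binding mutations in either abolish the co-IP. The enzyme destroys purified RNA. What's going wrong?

Most likely, an RNA bridge is surviving. YBX1 packs RNA into particles that can shield it at ordinary salt, and RNase A cuts only after unpaired pyrimidines, so digesting naked RNA proves little.

- Repeat the digestion at 150, 450 and 600 mM NaCl, each with a no-RNase control, since salt may loosen the particles. RNase-dependent loss only at high salt supports a protected bridge. If salt alone removes the partner, try an intermediate concentration.
- Alternatively, treat washed beads at ordinary salt with Benzonase (250 U/mL, 2 mM magnesium chloride, no EDTA) plus RNase A/T1 for 30 minutes at 25°C, alongside a mock. Blot beads and supernatant, since partner release supports bridging.
- Measure a bound transcript by RT-qPCR. If it persists, try micrococcal nuclease with calcium at 37°C.
- If the RNA disappears but the partner stays, RNA may only be needed for assembly, with another protein or modification stabilizing the complex.

You can also add a target RNA to your purified proteins. Binding that appears only then demonstrates RNA dependence without relying on digestion.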